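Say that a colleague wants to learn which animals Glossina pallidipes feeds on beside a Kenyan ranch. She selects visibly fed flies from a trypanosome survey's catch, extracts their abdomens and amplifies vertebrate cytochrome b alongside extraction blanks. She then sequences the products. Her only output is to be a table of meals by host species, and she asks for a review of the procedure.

Extract the abdomen, just as she proposes, because that is where the blood is. Choosing visibly fed flies also serves her well, since host DNA becomes harder to amplify as digestion proceeds.

Abdomens become a concern when trypanosome PCR is used to estimate how many tsetse are infected. Parasite DNA can be detected there for up to about eight days after an infected feed, so a fly that merely swallowed parasites may be counted as infected. That is why prevalence surveys are better run on the head plus proboscis.

Although her flies come from such a survey, her primers target vertebrate DNA and her table lists only hosts. The swallowed material is exactly what she means to identify, and switching to heads would discard nearly all of it.

The procedure is sound as written. She should match the sequences to reference records in the usual way, count the meals assigned to each host, and report each count as a share of all the meals identified.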